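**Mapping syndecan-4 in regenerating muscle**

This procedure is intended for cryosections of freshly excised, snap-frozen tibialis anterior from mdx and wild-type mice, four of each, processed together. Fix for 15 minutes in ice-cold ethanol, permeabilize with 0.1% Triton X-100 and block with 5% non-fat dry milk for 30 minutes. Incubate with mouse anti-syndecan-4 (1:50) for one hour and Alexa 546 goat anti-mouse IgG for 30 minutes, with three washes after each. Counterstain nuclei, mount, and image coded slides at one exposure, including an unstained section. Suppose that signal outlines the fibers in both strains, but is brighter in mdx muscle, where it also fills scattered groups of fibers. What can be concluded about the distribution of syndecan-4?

The obvious reading is that syndecan-4 lies at the fiber surface, increases in dystrophic muscle and accumulates inside regenerating fibers. This is plausible for a membrane proteoglycan involved in muscle repair, especially as mdx fibers regenerate in groups.

However, the fluorescence marks wherever the secondary antibody has bound, and it could have bound without the primary. Milk and washing should control general stickiness, but here an anti-mouse IgG is being applied to mouse tissue. Freshly excised muscle contains the animal's own IgG in its vessels and between its fibers. Ethanol precipitates that IgG in place, and milk does not stop the secondary from recognizing it.

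This alone could produce every feature observed. Interstitial IgG would outline fibers in both strains. Inflammation and leaky vessels would make the outlines brighter in mdx muscle. Damaged and necrotic mdx fibers, which occur in clusters, admit plasma proteins and would fill with signal. The background is therefore strongest exactly where more syndecan-4 is expected. Coded slides and a fixed exposure do not remove it, and the unstained section measures only autofluorescence.

To separate the signals, stain adjacent sections from both strains with the secondary alone, and with an isotype-matched control in place of the primary, using the same exposure. Expect the secondary alone to light up outlines and groups of mdx fibers. Then repeat the mapping with a validated rabbit anti-syndecan-4 and a secondary cross-adsorbed against mouse IgG, or with a directly labeled primary. Blocking with unlabeled anti-mouse Fab fragments is another option, provided it leaves the secondary-only mdx section dark. Identify regenerating fibers by central nuclei and embryonic myosin, again avoiding anti-mouse detection.

As it stands, the procedure supports no conclusion about the location or abundance of syndecan-4. Endogenous IgG probably contributes much of the pattern, and the filled fibers are most likely damaged ones that have taken it up.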